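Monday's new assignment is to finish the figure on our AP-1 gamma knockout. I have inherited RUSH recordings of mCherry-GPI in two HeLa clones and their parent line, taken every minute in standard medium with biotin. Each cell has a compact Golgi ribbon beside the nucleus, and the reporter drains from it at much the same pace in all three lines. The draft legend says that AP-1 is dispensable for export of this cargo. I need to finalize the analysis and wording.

Those compact ribbons tell me the microtubules were intact. Cargo could therefore have left the knockouts in microtubule-dependent, apparently unsorted tubules, producing a normal curve despite defective sorting. So far I can only claim that bulk exit speed is preserved.

I need all three lines again, with and without 10 µM nocodazole, begun four hours ahead of biotin and maintained. After confirming scattered stacks and working parental export, I will image for two hours, mask every stack with a Golgi marker and check arrival separately. Then I will fit F(t) = A·exp(−t/τ) + C from each peak. If the knockout-to-parent τ ratio is reproducibly higher in nocodazole, a bypass was probably hiding the defect.

I also want to see the carriers. I will search the existing movies for excess tubules, then co-release VSVG without nocodazole to see whether the two cargoes share them. Evidence for such mixing is sparse, so I must look for myself. Any nocodazole delay goes into the legend as a role in microtubule-independent export.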